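How often does an inhibitor change only the thing I bought it for? Bafilomycin stops lysosomes digesting proteins, so a doomed protein ought to collect there. After long treatment, it can collect in the Golgi instead, probably because that compartment needs the same proton pump to send cargo onward. Delivery to lysosomes is then underestimated.

Aminooxyacetate blocks an enzyme that makes hydrogen sulfide, yet bacteria given it can release more gas. It probably also inhibits related enzymes that consume sulfide. In both cases, a second process feeds the measurement, and the treatment seems to have changed it too.

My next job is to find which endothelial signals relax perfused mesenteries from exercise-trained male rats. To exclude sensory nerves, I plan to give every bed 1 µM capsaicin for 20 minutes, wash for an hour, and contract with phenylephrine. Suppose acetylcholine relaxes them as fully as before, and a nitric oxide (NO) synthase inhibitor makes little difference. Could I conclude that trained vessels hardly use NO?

I would be treating a drugged preparation as the original minus one part. That fails whenever the removed part is coupled to another contributor. Capsaicin is my bafilomycin, and the endothelium is my Golgi. If its NO supply is already suppressed, the inhibitor has little left to remove, and I will underestimate NO.

In rat mesentery, that suppression is established. Capsaicin releases the nerve peptide CGRP, which nearly abolishes stimulated NO production within an hour. Prostanoids compensate, so normal acetylcholine relaxation certifies neither normal endothelium nor a purely neural effect.

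I'll therefore measure NO's share in beds that never receive capsaicin. To see what the pretreatment does in trained animals, I'll give companion beds 10 µM indomethacin to block prostanoids, contract them with 70 mM KCl to disable hyperpolarization, and test 100 nM acetylcholine before and an hour after capsaicin or vehicle.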